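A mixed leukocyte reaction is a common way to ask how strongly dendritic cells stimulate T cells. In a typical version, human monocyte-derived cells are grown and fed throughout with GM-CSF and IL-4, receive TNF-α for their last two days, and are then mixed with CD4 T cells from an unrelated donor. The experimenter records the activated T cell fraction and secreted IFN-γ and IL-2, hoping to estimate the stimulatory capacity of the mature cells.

Each readout lies at the end of a chain. T cells respond to foreign HLA-DR together with costimulation from molecules such as CD86. Dendritic cells display more of these as they mature. How far they mature under TNF-α depends on whether IL-4 is still present, because the cytokine that drove their differentiation now restrains them. It lowers HLA-DR, CD86 and CCR7 and raises IL-10. With continuous IL-4, expect fewer activated T cells and perhaps half the cytokine output or less.

Can IL-4 be spared? Once differentiated, the cells keep their identity and viability for two days without it. How much can remain? Very little can, since 1 ng/mL is enough to depress CCR7. Merely omitting it from the last feed leaves the old supply behind, so it has to be washed away.

First, pool the attached and floating immature cells and spin them out of their spent medium. Give them two or three generous washes in RPMI without cytokines. Resuspend them in fresh RPMI containing 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL. Do not substitute IL-13 for the missing IL-4, as it too lowers CCR7.

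Next, harvest at 48 hours. Check CD1a and DC-SIGN for identity, and judge maturity by CD83, CD25 and CCR7 together, because incompletely matured cells can still carry CD83. Then set up the T cell cultures with equal numbers of viable dendritic cells. If you also want IL-12p70, restimulate an aliquot with soluble CD40L for 24 hours, as TNF-α alone usually yields none that is detectable.

Finally, test the reasoning on your first donors by including immature cells and a portion matured with IL-4. The expected size of the effect rests on a single laboratory's in vitro work with serum, and any benefit in vivo is unknown.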